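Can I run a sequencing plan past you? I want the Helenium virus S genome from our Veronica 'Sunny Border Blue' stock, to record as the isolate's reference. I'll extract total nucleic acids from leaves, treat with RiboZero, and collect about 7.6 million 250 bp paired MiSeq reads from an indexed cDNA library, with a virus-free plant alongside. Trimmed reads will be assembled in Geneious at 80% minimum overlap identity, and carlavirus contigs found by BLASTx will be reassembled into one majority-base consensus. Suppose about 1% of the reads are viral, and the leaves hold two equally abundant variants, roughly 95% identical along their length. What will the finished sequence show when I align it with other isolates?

The setting that matters is the 80% overlap identity. Your variants are 95% identical, so their reads will readily assemble together, and the final reassembly into one consensus will merge any contigs that did stay separate.

That would do little harm if one variant dominated, because the majority base would recover it. Here they are equally abundant. Across a genome of roughly 8.6 kb, about 430 positions will be split close to 50:50, and the winner at each will depend on local fluctuations in coverage. Neighbouring sites share reads, so the consensus will tend to follow one variant for a stretch and then switch. Depth won't fix this: around 76,000 viral reads gives roughly 2,000-fold coverage, but both bases are real. The virus-free plant won't reveal the problem either.

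Your finished sequence will therefore probably look like an ordinary, complete Helenium virus S genome with intact reading frames, but it will be a mosaic that exists in neither variant. If they contribute about equally, it will be roughly 97–98% identical to each, with perhaps a few ambiguity codes at ties. It will still group with the right species, but its distances to other isolates and its position in a tree may mislead. If the variants resemble different known isolates, it may also look like a recombinant.

Fortunately, the same reads should let you separate them. Map them back to the consensus and look for linked sites near 50% frequency. With a difference about every 20 bases, each read covers around a dozen, which is plenty for phasing. Reassemble at about 98–99% identity or use a haplotype-aware assembler, and bridge any long identical stretches with cloned RT-PCR products or long reads. Then record two variant genomes as the references for this stock.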